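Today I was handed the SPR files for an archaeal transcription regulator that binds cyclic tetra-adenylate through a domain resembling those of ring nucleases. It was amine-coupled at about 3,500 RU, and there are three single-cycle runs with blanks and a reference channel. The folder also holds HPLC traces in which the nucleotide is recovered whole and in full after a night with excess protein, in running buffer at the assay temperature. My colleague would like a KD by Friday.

These curves arise because nucleotide adds mass as it binds and removes mass as it leaves. The instrument cannot tell me in what state it left, so I should ask whether there is any exit besides dissociation.

There would be if closely packed protomers assembled around the ligand and cut it. Loss of fragments would then add to the off-rate, making the affinity look much too weak. I would have to thin the surface until the KD levelled off, and compare it with a non-cleavable analogue.

But this regulator leaves its ligand intact overnight, with ample protein present, under our running conditions. With no cleavage term, the decay reflects dissociation, and I have no reason to order an analogue or search for a plateau.

I'll analyse the files as they are. I'll subtract the reference and blanks, fit a 1:1 model, and calculate KD = koff/kon. After my usual look at residuals, Rmax and mass transport, I'll send over the mean and spread of the three runs.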